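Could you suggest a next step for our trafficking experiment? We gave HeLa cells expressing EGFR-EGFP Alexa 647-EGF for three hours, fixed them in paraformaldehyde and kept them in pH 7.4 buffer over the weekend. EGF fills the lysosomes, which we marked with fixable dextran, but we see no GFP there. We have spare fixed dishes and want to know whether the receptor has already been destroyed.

Permeabilize before deciding. Acid darkens EGFP, and lysosomal GFP can remain invisible even after fixation and neutral storage. Incubate half your spare dishes for 20 minutes at room temperature in neutral PBS containing 0.25 mg/mL saponin. Image treated and untreated dishes in neutral buffer at identical settings, and compare background-subtracted GFP within dextran-positive compartments. Signal that emerges means the tag was present but masked. Lingering acidity is unproven and the evidence is limited, so rely on this comparison. If nothing emerges, follow up with anti-receptor staining and lysosomal protease inhibitors.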